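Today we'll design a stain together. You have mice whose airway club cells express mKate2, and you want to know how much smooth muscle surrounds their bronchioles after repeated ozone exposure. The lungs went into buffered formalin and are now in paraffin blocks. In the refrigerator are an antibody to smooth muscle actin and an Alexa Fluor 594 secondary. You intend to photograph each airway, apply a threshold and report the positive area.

What will be red on that slide? If you said only muscle, you assumed that processing destroyed the reporter. But mKate2 can come through formalin, paraffin and dewaxing still fluorescent. It needs no antibody and no antigen retrieval. And although we call it far-red, it absorbs best near 588 nanometers and emits near 633. Your dye peaks at 590 and 617. A Texas Red cube shows you both.

So, leaving autofluorescence aside, you measure muscle plus bright reporter, minus any overlap. Imagine muscle covering 5% of the field and separate club cells covering 15%. You would report 20%, four times the truth.

Here is what you do. Before picking a secondary, dewax and rehydrate one reporter section, mount it with just DAPI, and photograph every channel you might use. That slide matters more than anything else today.

Next, process a reporter-negative lung the same way. It needs the same ozone exposure, because injury can change autofluorescence. Keep camera and display settings identical. Filled cell bodies lining only the reporter animal's airways point to surviving mKate2.

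Then give actin another channel. Try Alexa Fluor 647, excited near 640 nanometers, and inspect the reporter-only slide for bleed-through. Alexa Fluor 488 will do if the green background is manageable.

Now set your threshold from those controls. The reporter-only slide should score almost nothing in the actin channel. Check the antibody's specificity on reporter-negative tissue.

What if you've already stained with 594? Cut new sections. Turning up the threshold won't separate equally bright signals, and masking the epithelium may remove the muscle beside it.

Finally, know the limits. Survival is a qualitative observation, and the interference is inferred from spectra. Weak expression, long fixation, decalcification or heat retrieval could dim the reporter, and other fluorescent proteins may behave differently. Until your controls say otherwise, consider the red channel taken.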